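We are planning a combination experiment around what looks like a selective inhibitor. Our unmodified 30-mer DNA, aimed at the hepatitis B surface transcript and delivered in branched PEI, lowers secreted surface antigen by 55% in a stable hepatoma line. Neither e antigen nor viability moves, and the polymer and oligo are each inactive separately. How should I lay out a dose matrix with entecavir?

First establish that your sequence contributes anything. Branched PEI and short DNA together can produce this entire pattern without targeting, even though each is inactive separately.

Prepare an unrelated 30-mer with the same backbone and strandedness, and complex and titrate it identically. At each dose, divide your oligo's surface antigen reading by the unrelated oligo's and subtract from one. This background is documented in few models, so check both oligos in a second carrier with confirmed uptake. Build the matrix only if a specific reduction remains, and carry the unrelated complex through it.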